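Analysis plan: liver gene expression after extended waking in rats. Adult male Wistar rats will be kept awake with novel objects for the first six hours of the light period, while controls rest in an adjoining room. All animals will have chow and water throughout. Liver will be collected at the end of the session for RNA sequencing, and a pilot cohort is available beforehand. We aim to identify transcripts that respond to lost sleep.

Pilot weights and spillage-corrected intake will be analyzed first, because they determine the controls. For each rat in both groups, weight change equals final weight minus its mean at that hour on two baseline days.

A two-group comparison could mistake an energy deficit for a sleep effect. Mice kept awake can lose about 5% of their weight with chow available, and their intake may stay flat or more than double. Laboratories disagree, so the pilot must establish what rats do.

If intake rises, we will match it or withhold food from both groups. We will still examine weight, since extra eating cannot rule out a deficit.

If weight falls, pair-feeding will not equalize energy balance. We will add undisturbed fasted rats, adjust their restriction to match the loss, and verify that they sleep. All livers will be collected at one circadian time without refeeding.

Candidate transcripts must distinguish deprived rats from both undisturbed groups. Changes reproduced by fasting will be labeled possibly metabolic. We will also report corticosterone, as procedural stress remains uncontrolled.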